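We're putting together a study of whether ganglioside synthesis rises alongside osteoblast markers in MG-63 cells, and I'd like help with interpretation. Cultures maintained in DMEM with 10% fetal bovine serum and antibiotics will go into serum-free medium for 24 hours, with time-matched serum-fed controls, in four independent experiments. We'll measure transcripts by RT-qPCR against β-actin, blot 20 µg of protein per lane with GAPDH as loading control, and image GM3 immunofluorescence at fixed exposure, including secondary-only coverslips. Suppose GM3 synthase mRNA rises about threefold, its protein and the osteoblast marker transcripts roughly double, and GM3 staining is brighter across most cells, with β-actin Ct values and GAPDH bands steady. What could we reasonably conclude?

The first alternative I'd consider is that serum withdrawal is killing the cells and you are measuring a stress response in the survivors. MG-63 cells generally tolerate 24 hours without serum, mainly by slowing proliferation. For selective loss alone to double a transcript, you would need to lose roughly half the culture or more, and specifically the cells expressing little of it. That would be obvious on the coverslips. Steady β-actin and GAPDH don't prove viability when input is equalised, but they do argue against a normalisation artefact, and brighter staining across most cells is hard to attribute to a dying minority.

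I'd also ask whether GM3 staining could rise without more synthesis, since cell shape, antibody access and lipid turnover all affect it. Your secondary-only coverslips address nonspecific background, though not those effects. However, serum itself supplies gangliosides, so removing it should, if anything, reduce that source of GM3. An imaging artefact also wouldn't explain the independent increases in synthase mRNA and protein. Increased production is the simplest explanation for all three, even though you haven't measured flux directly.

You could reasonably conclude that 24 hours of serum withdrawal upregulates GM3 synthase and increases GM3 immunoreactivity in MG-63 cells, alongside higher osteoblast marker transcripts. That supports your proposal that ganglioside synthesis and these markers rise together, and the time-matched controls exclude simple time in culture as the cause. I'd describe it as an association with a more osteoblast-like expression pattern. It doesn't establish mature differentiation or show that GM3 drives the markers, since both could follow from growth arrest. If you later want to claim causation, the next step would be to knock down GM3 synthase and see whether the marker response weakens.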